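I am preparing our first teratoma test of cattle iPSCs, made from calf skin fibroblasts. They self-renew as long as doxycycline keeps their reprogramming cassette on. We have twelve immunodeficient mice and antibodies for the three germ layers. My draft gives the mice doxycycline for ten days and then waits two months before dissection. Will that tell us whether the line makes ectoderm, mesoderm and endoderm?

An empty injection site could make you reject a capable line, because grafts of such cells may regress when induction ends, even after engraftment. Keep giving doxycycline until each tumor nears 10 mm, within humane limits, which may take around seven weeks. Then stop, measure daily, and dissect after seven days, or earlier if the diameter halves or drops to 5 mm. Stain for all three germ layers in cells confirmed as bovine. This schedule is borrowed from one pig line, so let your daily measurements show whether it suits cattle.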